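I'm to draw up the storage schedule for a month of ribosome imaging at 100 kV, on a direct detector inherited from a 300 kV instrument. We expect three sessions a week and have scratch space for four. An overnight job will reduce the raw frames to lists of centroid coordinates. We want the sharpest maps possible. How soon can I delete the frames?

Deletion would leave me with only the mean position of each signal. If a trailing edge has biased a mean, nothing in the coordinate lets me undo it. Slow electrons in this sensor may leave many such trails, probably by backscattering, so an early purge could make avoidable blur permanent.

At 120 kV, the brightest pixel clearly outperforms the centroid once an event reaches five pixels, and assigning 1/N to all N pixels outperforms both. Our voltage and camera need their own test, so I'll reserve the first session for it. I'll reconstruct each event size at equal counts, with the same particles and alignments, find where half-map correlation drops, and compare rules above that size. If the ranking holds, the overnight job will spread large events evenly and keep centroids for small ones. Frames can go only after that conversion is checked.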